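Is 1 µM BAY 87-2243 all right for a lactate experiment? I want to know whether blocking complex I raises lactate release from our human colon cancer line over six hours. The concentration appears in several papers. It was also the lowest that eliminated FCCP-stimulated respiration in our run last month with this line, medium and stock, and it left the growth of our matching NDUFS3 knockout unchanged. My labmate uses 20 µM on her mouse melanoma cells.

Yes, use 1 µM. Trouble arises when a dose is carried into a different model, because full blockade can require many times more drug there. Your dose already abolishes maximal respiration in the very cells and medium you will use, and it spares their knockout. What your labmate's cells need has no bearing on yours.

Treat replicate wells with drug or matched DMSO and collect the medium at six hours. Subtract the lactate in cell-free medium, normalize to cell number, and read the difference as the response to complex I blockade.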